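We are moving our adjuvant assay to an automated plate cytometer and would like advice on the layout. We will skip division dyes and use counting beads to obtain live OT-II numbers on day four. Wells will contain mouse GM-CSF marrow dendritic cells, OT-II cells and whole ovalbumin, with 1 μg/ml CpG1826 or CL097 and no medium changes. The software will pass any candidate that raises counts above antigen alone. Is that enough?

That rule would probably fail CpG, which improves T cell expansion in mice. Both agonists suppress antigen-driven proliferation in these co-cultures, and bead counts will reflect the missing divisions. Here is the layout I would use.

1. Make four blocks, each containing antigen alone, antigen with CpG and antigen with CL097.
2. Give one block solvent, one 40 μM L-NMMA against nitric oxide synthase, one 10 μM indomethacin against cyclooxygenase, and one both inhibitors.
3. Divide each agonist's count by the antigen-only count from its own block, because the drugs lift that count as well.
4. Export all four blocks together, with automatic rejection switched off.

Expect little recovery from L-NMMA, some from indomethacin and much more from the combination. That pattern does not prove two pathways must be blocked, as too little L-NMMA could also explain it.

Even rescued counts may put the candidates in the wrong order. Immunise OT-II recipients with 25 μg ovalbumin and 20 μg agonist in incomplete Freund's adjuvant, without inhibitors, and select on splenic OT-II numbers at day eleven.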